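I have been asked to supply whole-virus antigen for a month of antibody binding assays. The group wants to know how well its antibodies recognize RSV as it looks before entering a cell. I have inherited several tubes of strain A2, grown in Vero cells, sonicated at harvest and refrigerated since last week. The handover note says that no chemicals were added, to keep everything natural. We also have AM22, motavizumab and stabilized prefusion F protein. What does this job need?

Sonication followed by a week in the fridge is what stands out. F refolds by itself, irreversibly, so I should expect almost no prefusion form after about three days at 4 °C. Fixing these tubes cannot bring it back.

I need fresh material, collected around 60 hours after infection, scraped and clarified cold without sonication. I will titrate it immediately beside the stabilized protein in a sandwich ELISA whose capture antibody blocks neither detector. For each detector, concentration is the standard concentration at a linear-range absorbance times my sample's dilution factor at that absorbance. AM22 concentration divided by motavizumab concentration gives the relative prefusion level, which will guide my harvest timing.

Anything not used that day needs fixing while fresh. I will try formaldehyde concentrations around 0.05% for 12–24 hours at room temperature, keeping an untreated control. That figure rests on limited evidence, so I will take the middle of whichever range preserves both ratio and total F. Then I will dialyze into 550 mM sodium chloride, store at −80 °C, verify inactivation separately and recheck aliquots through the month.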